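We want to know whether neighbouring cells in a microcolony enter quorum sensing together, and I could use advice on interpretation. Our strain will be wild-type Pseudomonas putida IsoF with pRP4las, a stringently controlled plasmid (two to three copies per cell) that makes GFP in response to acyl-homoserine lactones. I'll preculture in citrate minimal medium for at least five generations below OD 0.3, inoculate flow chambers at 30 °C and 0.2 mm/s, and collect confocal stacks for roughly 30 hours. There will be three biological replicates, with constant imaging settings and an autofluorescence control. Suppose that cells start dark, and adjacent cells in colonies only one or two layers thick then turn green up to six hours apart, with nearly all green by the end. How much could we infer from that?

Let's imagine we reported asynchronous induction and were wrong. What could have slipped past constant settings and an autofluorescence control? The obvious candidate is the plasmid, since neither tells us how much reporter each cell carries. Loss would leave permanently dark lineages, however, and nearly all our cells turn green. Copy number is subtler. Two copies versus three gives roughly a 1.5-fold difference in dosage, perhaps twofold with the cell cycle. That could shift when a cell becomes detectable, but to explain six hours, fluorescence would have to creep along near our threshold while dosage differences persisted through growth and division. With stringent copy control and a clear dark-to-green switch, we would expect mostly modest differences in brightness.

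Could the cells instead induce together but become visible at different times? GFP needs oxygen to mature, and deep cells can look dim. But we are comparing neighbours in one or two layers under flowing medium, so their oxygen supply and optical path are almost identical. Maturation takes roughly tens of minutes, well short of our gap. Carryover from an induced preculture is also unlikely, given the low-density growth and dark start.

Finally, might flow give neighbours different signal exposure? It can create gradients along a chamber, but acyl-homoserine lactones diffuse across a few micrometres in well under a second. A large external difference lasting hours between touching cells is hard to sustain.

So we can reasonably infer that neighbours in these young microcolonies enter the quorum-sensing response asynchronously, as read by this reporter, with most joining eventually. We should report onset times from single-cell traces. The result would not tell us whether the variation arises in signal production, retention or sensitivity, or whether every native target follows the same timing. Adding saturating signal would be a useful next step towards that mechanism.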